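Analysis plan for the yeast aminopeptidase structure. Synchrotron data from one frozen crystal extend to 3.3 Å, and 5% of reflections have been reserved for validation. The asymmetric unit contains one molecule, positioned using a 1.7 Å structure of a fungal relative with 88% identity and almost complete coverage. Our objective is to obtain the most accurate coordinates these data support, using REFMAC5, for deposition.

All jobs will exclude hydrogens (MAKE HYDROGEN NO). Although parameter-free, riding atoms typically worsen R free by roughly half a percentage point in this program at such resolutions. That effect may be version-dependent, so any proposal to restore them will require matched runs. X-ray weighting will remain automatic, which generally outperforms fixed values.

Stage one will apply ProSMART restraints from the fungal relative for 40 cycles, without jelly-body terms. Stage two will drop them and apply jelly-body restraints (sigma 0.01) for 20 cycles. Separating the stages lets the data correct inherited differences.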